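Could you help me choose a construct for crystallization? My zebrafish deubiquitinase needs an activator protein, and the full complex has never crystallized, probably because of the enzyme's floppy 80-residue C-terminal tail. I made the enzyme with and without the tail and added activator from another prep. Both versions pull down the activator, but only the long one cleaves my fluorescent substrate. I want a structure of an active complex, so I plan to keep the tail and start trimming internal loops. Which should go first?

Leave the loops until you have made the tailless enzyme in the same cells as its activator. It could still be your best construct. The activator may shield a sticky surface, and without the tail the enzyme may be unable to recover from being made unprotected. It could then pass your pull-down while remaining inactive.

1. Put each version, tagged at the N-terminus, in a dual-expression vector with the activator.
2. Purify through that tag and gel filter, discarding aggregates. Separate any different stoichiometries by ion exchange.
3. Match enzyme concentrations on a calibrated gel, then add free activator until cleavage gets no faster. Check background with activator alone and a co-expressed active-site mutant.
4. Repeat your mixing experiment alongside, expressing each tailless rate as a fraction of the full-length rate from the same route.

If co-expression restores activity, measure substrate kinetics, since rescue may be partial, and take that complex into crystal screens. If a clean, unaggregated complex remains inactive, keep the tail. There is little evidence on how often rescue occurs, but checking costs less than redesigning loops.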